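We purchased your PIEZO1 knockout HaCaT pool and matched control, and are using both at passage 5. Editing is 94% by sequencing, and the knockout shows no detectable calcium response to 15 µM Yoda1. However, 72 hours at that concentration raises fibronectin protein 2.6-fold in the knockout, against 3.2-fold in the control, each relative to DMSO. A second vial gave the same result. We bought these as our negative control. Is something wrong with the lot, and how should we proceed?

The lot looks sound, given 94% editing and no calcium response. That assay covers only minutes, and prolonged, high-dose Yoda1 may raise fibronectin independently of PIEZO1. Its slow effects often disappear with PIEZO1 loss but can persist, so check each endpoint in your cells.

Titrate 0.5 to 15 µM in both lines with matched DMSO, comparing continuous exposure with a pulse of a few hours. Check viability and look for precipitate, since Yoda1 is poorly soluble. Use conditions where only the control responds, and run three independent experiments before interpreting 2.6 versus 3.2.

Pools can also retain functional cells, which may expand during treatment. Resequence at 72 hours, and even if editing holds, test validated null clones before calling the rise off-target.

If no condition separates the lines, try stretch or Yoda2 with the same controls, and don't attribute this fibronectin response to PIEZO1.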